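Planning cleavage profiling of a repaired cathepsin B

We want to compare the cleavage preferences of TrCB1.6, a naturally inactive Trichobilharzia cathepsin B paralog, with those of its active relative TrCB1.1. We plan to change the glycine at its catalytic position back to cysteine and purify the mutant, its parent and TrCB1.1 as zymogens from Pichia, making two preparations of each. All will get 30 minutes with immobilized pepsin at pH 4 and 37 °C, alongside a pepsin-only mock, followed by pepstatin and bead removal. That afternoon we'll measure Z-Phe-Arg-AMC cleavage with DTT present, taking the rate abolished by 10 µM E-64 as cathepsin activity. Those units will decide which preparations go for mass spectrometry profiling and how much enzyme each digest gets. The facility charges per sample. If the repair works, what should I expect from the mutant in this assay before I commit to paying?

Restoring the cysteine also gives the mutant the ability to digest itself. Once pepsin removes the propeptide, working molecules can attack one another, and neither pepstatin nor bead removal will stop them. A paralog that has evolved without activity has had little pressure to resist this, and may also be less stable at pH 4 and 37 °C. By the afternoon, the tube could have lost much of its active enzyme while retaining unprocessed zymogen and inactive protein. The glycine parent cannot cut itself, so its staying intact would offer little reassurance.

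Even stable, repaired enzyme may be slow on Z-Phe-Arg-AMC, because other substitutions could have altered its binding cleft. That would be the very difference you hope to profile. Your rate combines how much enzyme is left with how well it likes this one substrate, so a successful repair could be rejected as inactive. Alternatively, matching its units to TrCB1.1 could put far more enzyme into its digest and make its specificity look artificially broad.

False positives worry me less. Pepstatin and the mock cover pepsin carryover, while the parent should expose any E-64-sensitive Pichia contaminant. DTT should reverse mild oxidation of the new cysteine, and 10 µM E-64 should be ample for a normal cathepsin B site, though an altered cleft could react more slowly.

That last possibility matters, because your units count anything E-64 spares as background. Repaired TrCB1.6 is in fact poorly inhibited, with substantial activity left at ten times your concentration, a property that only experiment could reveal, though the data so far are limited. Why it resists is unexplained. It also does degrade itself rapidly, so a successful repair could give clear cleavage when fresh and almost no units by your afternoon measure.

The glycine parent provides a better test, since it shares the host and purification but lacks the nucleophile. Shorten activation to about five minutes at room temperature, remove the beads and read the mutant, parent and mock at once. Check on a gel that the parent was processed and survived, so that its silence means something.

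Send the mutant if both preparations clearly exceed those controls, however little E-64 does to the rate. Make the profiling digests straight after activation, and choose enzyme amounts that give a similar, limited extent of protein cleavage, since any dose based on E-64 would be unreliable.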